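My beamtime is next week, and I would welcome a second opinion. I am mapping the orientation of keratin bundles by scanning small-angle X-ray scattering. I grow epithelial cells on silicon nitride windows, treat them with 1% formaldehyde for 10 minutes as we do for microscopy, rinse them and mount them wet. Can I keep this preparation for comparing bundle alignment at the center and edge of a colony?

Yes, you can keep it. Formaldehyde at 1% is a hazard for purified proteins and filaments in solution, which it can aggregate or disorder within minutes. Your keratin is fixed within whole cells, whose crowded interior probably restrains it, so the lower doses advised for purified samples are not relevant. Using X-rays as the readout does not change that. Fix every window identically, record background from a cell-free area, and compare the direction and strength of the scattering anisotropy between center and edge as you intended.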